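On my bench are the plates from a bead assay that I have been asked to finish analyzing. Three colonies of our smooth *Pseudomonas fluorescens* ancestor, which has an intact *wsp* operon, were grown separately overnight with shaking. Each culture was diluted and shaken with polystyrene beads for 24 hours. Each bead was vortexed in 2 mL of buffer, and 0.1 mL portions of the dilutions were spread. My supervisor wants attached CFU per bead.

Before multiplying, I should ask whether one total per plate answers the question. It might not for a wrinkly *wspF* mutant. That strain pays heavily for excess matrix, and smooth derivatives, probably suppressors, can become a sizable minority during just this schedule. Calling all of its colonies wrinkly would overstate the wrinkly population, so I would need separate tallies for the inoculum and the harvest.

These cultures, however, came from the smooth ancestor with its *wsp* genes intact. There is no matrix overproduction for a suppressor to relieve and no wrinkly phenotype to lose. The ordinary total is the quantity my supervisor wants.

I will choose plates with well-separated, countable colonies and count them all. CFU per bead equals colonies × dilution factor × recovery volume / plated volume. With 2 mL recovered and 0.1 mL spread, I multiply each count by its dilution factor and then by 20. I will send the three replicate values with their mean and spread, labeled as CFU recovered per bead after 24 hours.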